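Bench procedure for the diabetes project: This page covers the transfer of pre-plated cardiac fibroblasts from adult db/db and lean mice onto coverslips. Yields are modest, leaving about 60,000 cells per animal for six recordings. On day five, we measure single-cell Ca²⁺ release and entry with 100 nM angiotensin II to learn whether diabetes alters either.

These signals depend on local density: thinly spread fibroblasts become myofibroblast-like, with reduced release and little or no entry.

1. Spot 10,000 cells in 10 µL onto dry glass. Staying within 6 mm keeps density above roughly 300 cells/mm².
2. Wait 1–2 hours in a humidified incubator before topping up, since early flooding disperses cells.
3. Image equally dense interior fields in both groups, because unequal growth can imitate disease effects.
4. Confirm entry in lean controls, as few preparations support this target. If it is absent, try a density series.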